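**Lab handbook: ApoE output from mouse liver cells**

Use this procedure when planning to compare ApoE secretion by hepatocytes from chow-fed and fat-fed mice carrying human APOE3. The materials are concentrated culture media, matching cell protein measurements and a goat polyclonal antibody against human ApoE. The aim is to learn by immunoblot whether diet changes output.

The two diets may yield ApoE with different amounts of sialic acid. This sugar reduces blot signal for Huh-7.5 ApoE3 detected with WUE-4, even after denaturation. Mouse cells and a polyclonal antibody lie outside that finding, but neither can be assumed safe, so check them.

1. Split replicate concentrates from both diets in two. The chow controls need testing too, because a bias cancels only when it is equal in both groups.
2. Add neuraminidase to one half and buffer to the other, then incubate for one hour at 37°C. The mock half accounts for the incubation itself.
3. Blot the halves together. Confirm that any slow bands collapse into a faster one, which shows that the enzyme worked.
4. Total the ApoE bands in each lane so that no form is omitted, and normalize to cell protein.
5. Calculate the fat-fed-to-chow ratio with and without enzyme. A shift beyond replicate scatter means the comparison is affected, and in that case use digested samples throughout the project.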